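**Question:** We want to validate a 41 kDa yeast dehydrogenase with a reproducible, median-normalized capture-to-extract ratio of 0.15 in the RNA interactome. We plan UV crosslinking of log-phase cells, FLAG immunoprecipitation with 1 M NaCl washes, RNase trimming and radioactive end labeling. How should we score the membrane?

**Best answer:** A weak average could come from a few unusual members, and a criterion fitted to the majority would exclude exactly those. Prion blots have this problem: demanding the customary size shift after protease digestion misses disease-associated protein on steel, which can survive unshifted.

Your equivalent would be demanding label at 41 kDa. Though precedent is thin, a minor form running far away may bind RNA, and you would dismiss it as a contaminant.

Image the whole membrane, then probe it for FLAG, including long exposures. Match each UV-dependent radioactive band to a tag band, both absent from untagged cells, and divide its background-subtracted counts by its own unsaturated tag signal. Presence without UV doesn't prove that a form existed in cells. Before reporting a subpopulation, especially a faster one, exclude cleavage with a lysate time course and protease inhibitors. Leave a blank main band unresolved, since its RNA may label poorly.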